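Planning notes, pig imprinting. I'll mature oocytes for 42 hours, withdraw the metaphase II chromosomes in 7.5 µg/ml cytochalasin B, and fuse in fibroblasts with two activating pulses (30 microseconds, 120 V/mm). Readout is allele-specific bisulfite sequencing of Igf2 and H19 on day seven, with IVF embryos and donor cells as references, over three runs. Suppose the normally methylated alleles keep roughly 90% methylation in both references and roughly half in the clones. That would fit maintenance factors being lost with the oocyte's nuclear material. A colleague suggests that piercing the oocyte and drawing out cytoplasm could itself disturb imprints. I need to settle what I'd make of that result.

Your colleague's route is possible, since aspiration removes cytoplasm and whatever DNMT1 it holds. But you take perhaps 5–10% of the volume, as a rough estimate, from a cell stocked for several divisions. That is unlikely to halve methylation unless the relevant factors are concentrated around the chromosomes, which is your hypothesis. The puncture reseals quickly, and brief cytochalasin exposure affects actin and glucose transport reversibly, with no obvious route to so large a loss.

A more substantial alternative is that somatic chromatin protects its imprints less well against oocyte reprogramming than gametic chromatin does. Neither reference tests this, because the donor cells never meet ooplasm and the IVF embryos contain no somatic nucleus. Also, a metaphase II oocyte has no nuclear envelope, so you would selectively remove only factors bound to the chromosomes or spindle.

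I would read the result as a real failure of imprint maintenance in the clones, consistent with your hypothesis and unlikely to come from piercing or cytoplasm loss. To go from consistency to cause, fuse fibroblasts into sham-aspirated oocytes that keep their spindle, and follow donor alleles by their SNPs. Methylation near 90% would support your explanation and exclude the handling, although those embryos' extra chromosomes are a caveat. Methylation still near half would point to reprogramming of the donor nucleus.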